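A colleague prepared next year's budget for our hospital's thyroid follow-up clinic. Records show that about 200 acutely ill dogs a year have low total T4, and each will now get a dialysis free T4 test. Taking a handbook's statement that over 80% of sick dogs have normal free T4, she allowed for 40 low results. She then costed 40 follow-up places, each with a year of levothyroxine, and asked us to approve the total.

All 200 dogs were selected for low total T4. The handbook's denominator also includes dogs with normal total T4, whose free T4 is almost always normal, so its percentage is too optimistic a basis for this budget.

Among euthyroid dogs like ours, roughly 40% to over 95% may test normal. That means anything from fewer than 10 to about 120 follow-up places. The evidence is thin and differs between laboratories without an established explanation, so she should check locally before choosing a number.

She should ask our laboratory for p, the proportion with normal free T4 among comparably sick euthyroid dogs with low total T4, and budget 200 × (1 − p) places. The figure should come from the kit and reference interval we will use, and it needs revisiting if we change provider. If none is available, she should cost both extremes and pilot some samples.

The drug line also needs rewriting. Two low hormone results during illness do not establish hypothyroidism. Fund repeat testing after recovery, two to four weeks after discharge, and base medication costs on confirmed diagnoses.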